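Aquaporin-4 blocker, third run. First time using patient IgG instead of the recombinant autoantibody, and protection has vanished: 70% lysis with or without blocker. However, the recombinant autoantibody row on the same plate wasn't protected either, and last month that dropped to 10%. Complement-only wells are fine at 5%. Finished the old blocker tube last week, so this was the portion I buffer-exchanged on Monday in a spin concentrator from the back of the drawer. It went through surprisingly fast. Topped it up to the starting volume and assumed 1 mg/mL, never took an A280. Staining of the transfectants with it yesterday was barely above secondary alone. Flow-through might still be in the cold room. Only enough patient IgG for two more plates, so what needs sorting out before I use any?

You need to confirm there's blocker in that tube. It was probably lost in the concentrator, through a cracked membrane or too large a cutoff, which fits the fast spin, weak staining and failed recombinant control.

Find the flow-through and read the A280 of both fractions against their buffers. For IgG, 1 mg/mL reads about 1.4. Run a gel too if the original contained BSA or other absorbing additives.

If it's in the flow-through, recover and buffer-exchange it in a new concentrator, 30 kDa for IgG or 10 kDa for Fab. If neither fraction has protein, it probably stuck to the membrane. If the retained portion has plenty, suspect inactivation. In either of those cases, get fresh blocker.

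Once the concentration is measured and staining is back, titrate the blocker against the recombinant autoantibody. Hold the patient IgG until lysis drops to about 10% again.

The patient IgG lyses well, and this run says nothing about whether it can be blocked. Being polyclonal, it may need more blocker, so use a few wells to find the lowest dose giving clear lysis. Then titrate the blocker, adding it 30 minutes before the IgG and complement, with the recombinant row alongside. Half a plate should do, leaving enough for a repeat.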